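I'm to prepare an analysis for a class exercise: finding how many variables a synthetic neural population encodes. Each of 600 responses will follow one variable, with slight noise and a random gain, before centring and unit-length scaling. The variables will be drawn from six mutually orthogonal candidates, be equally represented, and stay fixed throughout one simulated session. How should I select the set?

Unequal gains might seem troublesome, but scaling removes them.

I would be counting groups as individuals, which fails at fly synapses when vesicles, probably released together, pass for one. For a similar loss here, distinct groups must crowd together. In pooled orbitofrontal data, correlated variables and drifting preferences probably do that, and maximising adjusted mutual information (AMI) undercounts.

My candidates are at right angles, with little noise and no drift, so nothing brings their clusters together. I'll run spherical k-means across cluster counts, assign responses to their nearest variable for each candidate subset, and take the smallest subset reaching the maximum AMI. Its size will be my count.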